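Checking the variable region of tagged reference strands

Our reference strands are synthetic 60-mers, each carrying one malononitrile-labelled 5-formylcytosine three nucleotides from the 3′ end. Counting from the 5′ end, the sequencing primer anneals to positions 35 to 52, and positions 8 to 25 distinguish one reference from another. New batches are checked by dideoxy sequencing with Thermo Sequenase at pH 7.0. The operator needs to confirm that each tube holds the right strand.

Use the ordinary sequencing mixes for these strands. A mix low in dATP and high in dGTP is called for when the enzyme must copy across the adduct near neutral pH, where it inserts A or G and pauses after A. Here the adduct is at position 58, behind the primer, and never serves as a templating base.

1. Anneal the designated primer. Its 3′ end lies opposite position 35, so synthesis proceeds towards position 1, away from the adduct.
2. Divide the annealed DNA among the four standard termination mixes. Only ordinary bases will be copied, so there is nothing to gain by favouring G insertion.
3. Incubate for the normal time, because the enzyme has no slow adduct insertion to complete.
4. Separate the products on a denaturing gel and read upwards from the shortest. This gives the new strand in the 5′ to 3′ direction.
5. Compare its reverse complement with the recorded variable region, and accept the strand's identity if they match. This read gives no information about the label itself.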